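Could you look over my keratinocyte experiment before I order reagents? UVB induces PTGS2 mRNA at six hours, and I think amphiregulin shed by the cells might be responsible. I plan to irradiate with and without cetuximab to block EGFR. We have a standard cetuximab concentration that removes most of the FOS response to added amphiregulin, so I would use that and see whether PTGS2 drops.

Pick the concentration using PTGS2. Two genes sharing a receptor can need very different amounts of ligand, so signaling too weak to sustain FOS might still drive PTGS2 to its ceiling.

First, measure both transcripts across an amphiregulin series at six hours, going low enough to lose PTGS2 induction. Next, take a fully inducing dose that covers plausible shedding, and raise cetuximab until PTGS2 is nearly at its resting level in healthy cells. Include that challenge alongside your irradiated wells. An unchanged UVB response argues against EGFR involvement only if this control works.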